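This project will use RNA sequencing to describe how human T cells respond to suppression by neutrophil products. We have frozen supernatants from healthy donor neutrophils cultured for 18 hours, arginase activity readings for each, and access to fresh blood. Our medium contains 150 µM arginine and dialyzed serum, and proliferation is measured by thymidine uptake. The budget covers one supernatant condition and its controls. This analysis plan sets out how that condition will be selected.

Thymidine counts in these cultures reflect two processes running at different speeds. Neutrophils release a small stimulatory factor within minutes, while arginase needs about 48 to 72 hours of conditioning to make suppression dominant. Our 18-hour stocks may therefore increase proliferation, however high their enzyme readings, which reflect capacity under optimized conditions. Choosing the most active stock could lead us to sequence stimulated cells and label their genes a suppression signature. We will select primarily on conditioning time.

1. We will harvest new supernatants at 30 minutes and 24, 48 and 72 hours, using 0.25 to 5 million neutrophils/ml. The sparsest cultures may not suppress even at the last harvest.
2. Each will be prepared with and without the arginase inhibitor nor-NOHA, at 1 mM from the start. Inhibitor-only and arginine-free controls will run alongside.
3. We will measure arginine at harvest and after T cell culture. No sharp cutoff will be applied, and the later value will partly reflect consumption by dividing T cells.
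4. T cells will be activated for 48 hours and pulsed with labeled thymidine for 16 hours. Counts will be divided by the same donor's activated medium control, with increases confirmed by dye dilution.
5. The inhibited arm will estimate available stimulation, and the difference between arms will estimate the arginase effect. Suppression will be verified with a second inhibitor or 500 to 1,000 µM arginine.

We will sequence a condition that reproducibly falls below control and can be rescued, most likely 72 hours at a few million cells/ml. Its controls will be activated cells in plain medium and the matched inhibited arm. Both are needed, because rescue should overshoot baseline once the stimulant is unmasked.

The expected timings have little independent support, and the unidentified factor might replace a nutrient absent from dialyzed serum. We will repeat the selected condition with complete serum before generalizing.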